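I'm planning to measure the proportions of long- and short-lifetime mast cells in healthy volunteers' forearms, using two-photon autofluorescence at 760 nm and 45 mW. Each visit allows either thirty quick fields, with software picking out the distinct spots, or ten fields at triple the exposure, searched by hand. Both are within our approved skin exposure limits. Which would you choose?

Most people would ask about laser damage, but your limits cover both options. What concerns me is letting prominence decide what gets measured. That removes weak cases as a class, and a larger sample only repeats the bias. Microbiologists meet this when they sort bacteria for binding, then discard species too rare to detect beforehand, losing real binders. Your spot picker would likewise drop faint cells, and you would overstate the short-lifetime share.

You couldn't guess that direction from unsensitized cultures, where long-lifetime cells are brighter. In living dermis, for reasons unknown, short-lifetime cells give about 2.5 to 2.7 times more light. Take the ten fields. Confirm in a pilot that the long-lifetime cells give enough photons to fit, and set your threshold for them. Look for faint, granular cells about 10 µm across in collagen gaps near capillary loops, and rescan a few fields for longer to see whether their share still climbs.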